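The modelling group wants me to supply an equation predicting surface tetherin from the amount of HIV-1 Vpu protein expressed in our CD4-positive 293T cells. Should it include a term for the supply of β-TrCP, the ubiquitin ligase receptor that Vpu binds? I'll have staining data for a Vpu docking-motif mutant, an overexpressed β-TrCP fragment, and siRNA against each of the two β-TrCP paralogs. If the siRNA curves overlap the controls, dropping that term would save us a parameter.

Dropping the term would assert that Vpu works with no ligase at all, and siRNA can't tell me that. In CD4-expressing 293T cells, tetherin antagonism survives siRNA against either paralog, yet in 293FT cells it sinks to about the mutant's level when both genes are deleted. Nor can I justify the term from the mutant and fragment, because both merely take the same motif out of use.

Findings vary by lab, so I need the answer in our line. I'll prepare parental cells, double knockouts, and knockouts with β-TrCP2 restored. Each gets wild-type Vpu, mutant or empty vector, and I'll divide by that background's empty-vector signal. What matters is the gap between wild type and mutant, since leftover activity need not involve the motif.

Our modeller will ask, "Can you promise the knockout will behave that way for us?" No. Loss and rescue hold in 293FT cells, which makes this the first thing to try in ours. I'll include the term if the gap closes and add-back reopens it, and allow a ligase-independent route if a gap remains.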